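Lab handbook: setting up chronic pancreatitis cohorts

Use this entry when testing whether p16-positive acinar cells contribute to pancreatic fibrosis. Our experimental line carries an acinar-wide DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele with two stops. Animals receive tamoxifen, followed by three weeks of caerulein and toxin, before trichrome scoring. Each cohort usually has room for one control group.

1. Choose acinar DreERT2;DTR littermates. Dre leaves the whole acinar lineage behind one possibly leaky stop, so prolonged toxin could cause scarring without Cre. Controls lacking Dre would miss this, understating any benefit of ablation.
2. Match tamoxifen, toxin and caerulein across groups, because omitting tamoxifen or toxin hides the damage.
3. Pilot this genotype after tamoxifen, with and without toxin, omitting caerulein. Measure cell death and collagen, because the supporting evidence is limited and comes from liver.
4. Report the p16 knock-in and Cre effects as unmatched, since these controls lack both.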